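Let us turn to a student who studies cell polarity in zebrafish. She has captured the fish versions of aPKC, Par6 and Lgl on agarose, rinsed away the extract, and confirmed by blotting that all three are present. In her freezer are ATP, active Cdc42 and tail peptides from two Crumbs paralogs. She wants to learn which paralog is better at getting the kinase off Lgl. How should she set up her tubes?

She should begin with ADP. These regulators seem to work by hurrying ADP out of a stalled kinase, but an isolated complex largely acts as if it has already gone. Add ATP now, and most kinase leaves in minutes with either paralog. So she rebuilds the stalled state using 10 µM ADP and 10 mM magnesium chloride. Only then does she add regulators and 100 µM ATP, comparing early release rates at 16 °C. Fish proteins may differ, so she checks that ADP slows release by ATP alone and that regulators reverse this.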